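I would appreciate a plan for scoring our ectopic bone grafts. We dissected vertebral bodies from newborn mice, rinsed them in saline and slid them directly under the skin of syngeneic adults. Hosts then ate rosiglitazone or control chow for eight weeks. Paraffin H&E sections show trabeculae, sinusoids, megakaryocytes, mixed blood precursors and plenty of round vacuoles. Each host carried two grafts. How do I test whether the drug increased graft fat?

You can use standard adipocyte histomorphometry on the slides you have. Vacuoles become ambiguous when a graft is delivered in Matrigel, whose remnants can pass for fat until checked with perilipin and Oil Red O. Your vertebrae went in with only a saline rinse, so that source of confusion is absent. The cellular mixture you describe is also what marrow normally contains.

Have someone conceal the treatment labels, then choose matching, regularly spaced levels through every graft. Consistent sampling matters most here, because adiposity varies along a bone.

At each level, measure the marrow compartment without its trabeculae. Mark adipocytes by their rounded outline, delicate border and, where visible, flattened peripheral nucleus. Omit sinusoids and sectioning damage, using the same rules throughout.

Calculate fat fraction as total adipocyte area divided by total marrow area. Record adipocyte density and size as well, to help separate more cells from larger cells.

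Finally, average the two grafts within each host, since the host received the diet. Compare the groups and give the difference with its confidence interval.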